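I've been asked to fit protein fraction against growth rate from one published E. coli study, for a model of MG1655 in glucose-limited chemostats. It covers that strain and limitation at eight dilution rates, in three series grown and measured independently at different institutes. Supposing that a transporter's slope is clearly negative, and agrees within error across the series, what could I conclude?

Having only one source gives me pause. Repeats that share a setup leave its quirks out of their error bars. Growth slopes often switch sign between studies, probably through both measurement error and differing environments, so a general value for a gene needs a weighted consensus of separate fits.

But that trouble requires something held fixed that my conclusion must range over. Here the cultures and laboratories already vary, and the fixed strain and limitation are exactly what the model describes. Adding batch cultures or nitrogen limitation would blur the response I want.

I'll fit this study as usual. The supposed result would mean that the transporter's share falls as glucose-limited MG1655 grows faster.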